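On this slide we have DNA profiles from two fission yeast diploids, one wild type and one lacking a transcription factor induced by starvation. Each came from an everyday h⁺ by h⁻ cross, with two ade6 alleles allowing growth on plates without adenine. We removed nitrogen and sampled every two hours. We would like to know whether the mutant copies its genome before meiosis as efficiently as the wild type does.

You cannot answer by comparing peak heights yet. Even in the wild-type flask, some cells express a lone mating type and cannot start meiosis, while others are busy mating. The first kind can look like failed replication, and the second like successful replication.

Fix this when you make the diploid. Use H1Δ17 in both parents, locking one as mat1-P and the other as mat1-M. Give each locus its own linked antibiotic resistance, cross them, and plate on the two drugs together. Now survival demands both alleles, and neither can switch. Do that for both genotypes, then rerun your time course.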